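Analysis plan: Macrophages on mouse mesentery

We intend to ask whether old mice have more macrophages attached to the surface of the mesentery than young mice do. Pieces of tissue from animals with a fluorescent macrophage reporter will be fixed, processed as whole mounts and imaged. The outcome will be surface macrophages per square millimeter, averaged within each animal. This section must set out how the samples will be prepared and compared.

These cells sit on an exposed surface, where every buffer change could remove some. On fixed Drosophila wing discs, a few gentle washes remove most hemocytes from wildtype tissue and leave more on tissue with competing clones, while further washing depletes both. Even there, findings vary among laboratories, so for mesentery we will treat unequal loss as a risk to test.

In a pilot, tissue from both ages will be fixed together. Matched pieces from each mouse will receive zero, four or ten gentle 10-minute washes, or four vigorous washes, and cells will be counted by reporter fluorescence. We will calculate the old-to-young density ratio for each treatment.

A ratio that shifts with gentle washing will suggest unequal retention and be retested in fresh tissue. A stable ratio will indicate that washing is not producing the contrast. A difference erased only by vigorous washing will implicate force.

The main study will then use a single fixation and wash schedule. We will use minimally handled pieces for total attached cells, and report washed densities beside them as retention.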